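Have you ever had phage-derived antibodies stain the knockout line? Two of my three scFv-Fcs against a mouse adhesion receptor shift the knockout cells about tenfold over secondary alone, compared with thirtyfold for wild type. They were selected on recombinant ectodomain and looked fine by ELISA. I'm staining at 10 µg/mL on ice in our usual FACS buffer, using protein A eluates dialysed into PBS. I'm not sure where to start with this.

My best bet is nonspecific binding from aggregates, made worse by a high staining concentration. scFv-Fcs often aggregate after acid elution, and dialysis won't remove that material. Start by titrating all three on both lines, in threefold steps from 10 to about 0.01 µg/mL, with a viability dye and an irrelevant scFv-Fc prepared the same way. If knockout staining disappears while wild type stays bright, simply use less. Meanwhile, run SEC and retest the fresh monomer fractions.

If the monomer still stains the knockout, the clones may be polyreactive, which is fairly common from phage libraries and easily missed by antigen ELISA. Check them by ELISA against DNA, insulin and an unrelated protein carrying your antigen's tag.

Fc receptor binding is less likely if your third clone is clean and shares the same Fc. If the irrelevant control also stains, particularly on myeloid or B cells, block with anti-CD16/32.

Knockout staining that saturates at low concentrations suggests a real epitope, either on a paralogue or on residual target. Check the line with a validated antibody, and see whether the edit could leave an exon-skipped product.

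If neither SEC nor dilution helps and the knockout is sound, proceed with the third clone. Should you need more, reselect with depletion on knockout cells followed by a round on wild type.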